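A hasty reader, seeing bacteria make less polysaccharide when a kinase's tail tyrosines become phenylalanines, would decide that phosphorylation promotes production. It can actually inhibit it. The replacement probably breaks the same contact between subunits that phosphate breaks, so the supposedly unphosphorylated protein acts phosphorylated.

Similarly, immunologists deplete Sec22b to interrupt one delivery route in dendritic cells. A class of endosomes needed for efficient antigen presentation can disappear too, possibly through misrouting, and the route may be overrated. Both interventions reach beyond their targets.

**Worked case**

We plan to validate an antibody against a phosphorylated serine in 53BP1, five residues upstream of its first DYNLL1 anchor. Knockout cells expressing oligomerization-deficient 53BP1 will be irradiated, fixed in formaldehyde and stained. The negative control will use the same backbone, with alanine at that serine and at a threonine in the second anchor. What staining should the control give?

The control is meant to lack only phosphates, but altered residues lose their other interactions as well, and a blank image cannot say which loss mattered. The serine and threonine resemble the tail tyrosines, while DYNLL1 binding, like the endosomes, goes unmeasured.

Expect almost no 53BP1 foci, because this backbone relies on DYNLL1. Even an antibody indifferent to phosphate would then appear specific.

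Lying outside the anchor does not make the serine harmless to replace. DYNLL1 engages roughly eight residues, mainly upstream, and alanine here modestly lowers binding, probably through that contact. The threonine change lowers it more, and the two combine.

In any general phosphosite mutant, preserve each anchor with at least five residues upstream and a little downstream. Build these two substitutions apart from it, each alone and both together, and measure DYNLL1 binding and total 53BP1 foci. Accept the serine-only mutant as the staining control only if it still forms foci.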